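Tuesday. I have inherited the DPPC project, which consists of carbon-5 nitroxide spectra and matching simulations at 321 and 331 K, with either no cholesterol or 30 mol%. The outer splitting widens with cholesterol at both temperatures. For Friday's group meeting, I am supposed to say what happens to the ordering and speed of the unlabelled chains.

Those are two questions. Narrower wobbling guarantees quicker relaxation only if diffusion stays fixed, which I cannot assume. Nor can I borrow the nitroxide's time, which may double. My starting guess is better-aligned chains with about the same correlation time.

I'll cross the two C–H vectors at sn-2 carbon 5, normalise, and calculate the P2 autocorrelation for every condition. A biexponential fit with a free plateau gives me S² from the plateau and the time from the amplitude-weighted mean of the lifetimes. Other groups' results vary, so I'll inspect convergence and seek NMR relaxation data.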